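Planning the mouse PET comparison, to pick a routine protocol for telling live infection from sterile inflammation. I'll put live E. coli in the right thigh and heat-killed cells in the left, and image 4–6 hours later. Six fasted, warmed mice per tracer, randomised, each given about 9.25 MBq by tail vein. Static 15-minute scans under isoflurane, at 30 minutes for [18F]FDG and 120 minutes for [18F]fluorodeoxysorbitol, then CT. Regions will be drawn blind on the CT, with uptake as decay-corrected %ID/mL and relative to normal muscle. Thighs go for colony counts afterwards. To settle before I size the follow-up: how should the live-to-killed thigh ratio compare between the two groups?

The live-to-killed ratio should be clearly higher with fluorodeoxysorbitol, roughly severalfold, against about one or modestly above for FDG. Live E. coli take up and trap the sorbitol analogue, whereas killed bacteria and host cells barely do. FDG accumulates in activated leukocytes in both thighs.

Could the different scan times distort this? FDG uptake may still be rising at 30 minutes, but both inflamed thighs would rise together, so waiting is unlikely to make it specific for infection. Fluorodeoxysorbitol benefits from two hours of background clearance, and I am choosing between complete protocols, timing included. I'll keep both schedules and size the follow-up from the observed per-mouse ratios and their spread.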